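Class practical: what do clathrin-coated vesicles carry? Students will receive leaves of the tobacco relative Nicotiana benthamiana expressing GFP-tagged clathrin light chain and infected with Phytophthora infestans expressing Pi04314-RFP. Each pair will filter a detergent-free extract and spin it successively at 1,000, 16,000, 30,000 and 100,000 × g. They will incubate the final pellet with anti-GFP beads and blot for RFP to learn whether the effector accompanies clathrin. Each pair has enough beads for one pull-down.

The 30,000 × g pellet, unused in this schedule, gives most of the co-purifying effector. The final pellet gives only weak recovery.

1. Clear at 1,000 × g for 10 min and 16,000 × g for 40 min, since these spins define the fraction.
2. Spin the supernatant for 1 h at 30,000 × g to collect it.
3. Have students judge association from bead eluates, because both crude pellets contain clathrin and effector and look promising.
4. Spend each pair's beads on the resuspended 30,000 × g pellet.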